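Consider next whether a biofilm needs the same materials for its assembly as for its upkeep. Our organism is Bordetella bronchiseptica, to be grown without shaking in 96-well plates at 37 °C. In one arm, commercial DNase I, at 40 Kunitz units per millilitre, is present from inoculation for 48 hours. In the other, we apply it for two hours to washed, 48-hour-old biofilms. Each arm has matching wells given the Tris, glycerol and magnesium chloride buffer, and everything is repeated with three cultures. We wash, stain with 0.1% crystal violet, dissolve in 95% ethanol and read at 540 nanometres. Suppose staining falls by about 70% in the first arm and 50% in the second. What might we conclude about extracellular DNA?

The first consideration is whether there is enough enzyme for the time allowed. Forty Kunitz units per millilitre is roughly 20 micrograms per millilitre of a purified preparation, capable under favourable conditions of digesting micrograms of DNA per millilitre each minute. A well probably holds no more than about a microgram of extracellular DNA, and a protein this size crosses a thin biofilm in minutes. Two hours is therefore ample for accessible DNA, although protected DNA may survive. Activity may fade over 48 hours, but that would tend to understate the effect.

A contaminant, particularly pancreatic protease, is not controlled for by buffer alone. At an illustrative 0.1% of the preparation, however, it would be present at roughly 20 nanograms per millilitre, far below the tens of micrograms per millilitre commonly used to strip biofilms. It would have to remove half the material in two hours, while the nuclease, in thousandfold excess, did little. That is unlikely with a purified grade. Rescue by a specific inhibitor such as G-actin, or reproduction with an unrelated nuclease, would tighten the attribution.

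Crystal violet also binds DNA, so some lost colour could be the digested material itself. To explain these reductions alone, DNA would have to bind at least as much dye as all the cells and remaining matrix together, which is improbable. Slower growth likewise cannot reasonably explain halving an established biofilm in two hours.

The reasonable conclusion is that extracellular DNA contributes both to building the biofilm and to holding the 48-hour biofilm together on plastic. The 70% and 50% figures do not establish that it matters more for assembly, because exposure times and accessibility differ. The residual staining may reflect protected DNA or attachment through polysaccharide and protein, so DNA is an important structural component at both stages without necessarily being the only one.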